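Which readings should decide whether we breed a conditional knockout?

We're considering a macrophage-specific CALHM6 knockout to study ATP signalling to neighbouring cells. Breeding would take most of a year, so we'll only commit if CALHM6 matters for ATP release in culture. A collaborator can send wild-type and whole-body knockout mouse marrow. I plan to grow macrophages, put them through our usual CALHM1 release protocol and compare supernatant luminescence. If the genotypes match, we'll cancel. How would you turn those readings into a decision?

**Best answer**

Supernatant ATP readings reflect what cells release under a particular trigger, plus leakage, minus breakdown. Two genotypes can therefore match simply because the trigger doesn't bring out the difference between them.

That is what to expect if your protocol is the usual brief calcium removal. It works for CALHM1, but gives no detectable CALHM6-dependent release from mouse bone marrow-derived macrophages, even after interferon-gamma priming. The reason is unresolved. Unprimed cells nevertheless show CALHM6-dependent release during hours of stimulation, so your rule would cancel the project on a false negative.

Base the decision on this instead:

1. Put resting macrophages of each genotype into 48-well plates, 150,000 per well, in normal calcium-containing culture medium.
2. Treat test wells simultaneously with poly(I:C) (50 µg/ml), LPS (100 ng/ml) and ARL 67156 (1 mM) to limit ATP degradation. Give baseline wells of both genotypes just ARL 67156.
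3. Leave the same medium on for three hours.
4. Convert supernatant luminescence to concentration using nanomolar ATP standards in matching medium.
5. Work out each genotype's increase over baseline, then take the knockout's increase away from the wild type's.
6. Measure LDH too, because more lysis in wild type would imitate the effect you want. Similar LDH only excludes large differences, and very little lysis gives nanomolar ATP.

Don't set your bar at a huge signal. Expect wild type to go from around 10 nM to a bit more than twice that, and the knockout to keep about a quarter of the increase.

A positive result establishes dependence on CALHM6 in culture. It doesn't show passage through the pore, or an effect on neighbouring cells in an animal. Since dependence in culture is your criterion, start breeding if the three-hour comparison reproducibly separates the genotypes, and don't cancel over a flat chelation result.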